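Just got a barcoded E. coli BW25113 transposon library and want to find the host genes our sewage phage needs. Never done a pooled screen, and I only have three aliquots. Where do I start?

Start by turning one aliquot into many. Thaw it into 25 to 50 mL of LB with the library's antibiotic, usually kanamycin, grow to an OD600 of about 1, and freeze 20 or more single-use glycerol stocks. Get the barcode-to-gene map and primer protocol from the supplier, and check that your phage kills plain BW25113, which lacks O antigen. If it clears LB cultures poorly, try minimal medium, since cells displaying little receptor can survive and mask resistant mutants. That only helps some phages, so compare clearing in both before switching the screen and follow-up tests.

Then run a small screen:

- Recover one new stock to mid-log and save cell pellets as your time-zero reference.
- Infect about 10^8 cells per culture, or at least a few hundred per mutant, at MOIs of 0.1, 1 and 10. Use triplicates, phage-free controls and any calcium or magnesium the phage needs.
- Grow at 37°C until survivors come up, usually eight hours to overnight, then pellet them and extract DNA.
- Amplify the barcodes and sequence a few million reads per sample, including time zero to check diversity.

Trust genes in which several independent insertions are enriched, since a lone barcode may be riding on a spontaneous resistance mutation. Receptor mutants usually dominate, while lower MOIs can reveal subtler factors. If a few clones swamp everything, select on agar, where they compete less.

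Confirm hits with Keio knockouts, which share your background, and complementation. Essential host genes will be missing from the library, so those would need CRISPRi.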